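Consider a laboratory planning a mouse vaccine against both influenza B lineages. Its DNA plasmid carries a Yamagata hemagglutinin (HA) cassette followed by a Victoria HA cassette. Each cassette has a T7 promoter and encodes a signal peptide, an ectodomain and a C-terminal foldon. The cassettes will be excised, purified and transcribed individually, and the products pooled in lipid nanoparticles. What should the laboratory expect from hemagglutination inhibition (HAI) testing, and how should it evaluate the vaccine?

Expectations for a multivalent vaccine start from the proteins that the animal will make. When an mRNA encodes several antigens as one foldon-linked chain, B HA can elicit weak HAI titers in mice if another antigen precedes it. That includes a second B HA, which is why each B HA should lead its own chain in such designs.

In this example, Yamagata precedes Victoria only on the plasmid. Individual transcription produces two mRNAs, each encoding one ectodomain with its own signal peptide. Pooling them creates no junction between the antigens. Cassette order can therefore be ignored, and the standard evaluation applies.

1. Verify both templates, and confirm that each yields an intact RNA of the expected length.
2. Transfect cells with each mRNA. Check secretion, trimer formation and recognition by conformation-sensitive antibodies.
3. Combine equal masses of the two RNAs, formulate them, and measure encapsulation and particle size. Prepare each RNA alone in the same way.
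4. Randomize mice to the mixture, either single component or vehicle. Match the dose of each RNA between the mixture and its single-component control, and immunize on days 0 and 21.
5. Collect serum on day 35, remove nonspecific inhibitors, and measure HAI against both vaccine strains with reference sera in each run.
6. Calculate geometric mean titers and confidence intervals. Compare each lineage's response to the mixture with its response to the corresponding single component.

If both constructs express properly, the laboratory should expect responses to both lineages. The titers need not be equal, because strains differ in immunogenicity and in their behavior in the assay. A lower Victoria titer would call for the usual checks of RNA quality, dose and test antigen. Swapping the cassettes would simply produce the same two mRNAs again.

The laboratory should keep its plasmid and carry out the standard bivalent evaluation.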